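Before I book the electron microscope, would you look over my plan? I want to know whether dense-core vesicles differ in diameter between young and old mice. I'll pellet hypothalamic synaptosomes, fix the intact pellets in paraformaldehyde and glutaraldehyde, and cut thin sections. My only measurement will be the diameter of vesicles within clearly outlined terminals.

Your fixation suits this measurement. Formaldehyde clumping and aggregation from pelleting matter when synaptosomes must stay separate, as in fluorescence imaging where joined terminals can be scored as one. You are making a packed pellet on purpose, and electron microscopy resolves each vesicle inside its own terminal, so touching neighbors won't distort the diameters. You need no alternative fixative or aggregation control. Process both ages identically, sample fields systematically, measure blind to age, and treat each mouse as one replicate. Go ahead with the aldehyde-fixed pellets.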